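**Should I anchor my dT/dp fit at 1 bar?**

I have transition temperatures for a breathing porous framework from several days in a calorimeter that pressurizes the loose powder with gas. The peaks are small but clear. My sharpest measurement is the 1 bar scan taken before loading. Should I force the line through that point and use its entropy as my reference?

No. Fit the pressurized points alone, and get a new ambient reference from the powder you took out.

If the gas enters the pores, hours of exposure can leave you with a different material, even at pressures considered safe from collapse. The transition may shift tens of kelvin, and your small peaks could mean that many crystals are blocked or have become a dense polymorph. Pumping is unlikely to reverse that conversion.

Search a wide temperature window for the recovered powder's peak, then do quantitative diffraction on both sides of it. Subtract the dense and untransformed shares of total mass from one to get f. Report ΔS(total) together with ΔS(total)/f, which is a lower bound on the active material's value if you miss any inactive mass. Keep even this new ambient point out of the fit, as gas probably leaves during venting.

The evidence is limited to one framework and gas. Test yours by exposing fresh portions for longer and longer until their ambient scans stop changing.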